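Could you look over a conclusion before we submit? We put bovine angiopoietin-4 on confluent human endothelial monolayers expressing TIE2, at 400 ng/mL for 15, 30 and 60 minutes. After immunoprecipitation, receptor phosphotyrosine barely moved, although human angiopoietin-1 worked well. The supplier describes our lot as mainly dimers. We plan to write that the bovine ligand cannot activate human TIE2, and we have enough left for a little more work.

Please spend the remaining protein on microscopy before making that claim. A mostly dimeric ligand may activate a small junctional share of TIE2, which would be swamped in your immunoprecipitates at every time point.

Prepare fully confluent coverslips and apply a dose series around your present concentration for 60 minutes. Run vehicle, angiopoietin-1 and angiopoietin-2 alongside; the last draws receptor to junctions while barely activating it. Fix, then stain nuclei, total TIE2 and phospho-Tyr992. Keep acquisition settings identical and avoid saturation.

Have a blinded colleague mark several hundred randomly chosen junctions per treatment using only the total TIE2 and nuclear images. Your deciding number is background-corrected phospho-TIE2 divided by background-corrected total TIE2 inside those marks. Do this on at least three independent occasions, counting each as one replicate, and use the vehicle scatter to judge what increase you could detect.

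Should the ratio rise reliably, report weak agonism localized to junctions, with your blots showing its low overall strength. Otherwise, provided the controls behave, report inactivity for this lot, dose range and cell system. The assay has a short track record, so include a TIE2 knockdown.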